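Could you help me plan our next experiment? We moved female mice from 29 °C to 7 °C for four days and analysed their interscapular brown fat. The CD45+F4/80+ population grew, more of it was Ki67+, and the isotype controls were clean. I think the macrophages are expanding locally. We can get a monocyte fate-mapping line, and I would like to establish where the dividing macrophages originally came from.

Identify the dividing cells before tracing them. Cold expands F4/80+ monocyte-derived dendritic cells, and your reporter would label both them and recruited macrophages. Dendritic cells probably supply most of your Ki67, though that rests on transcripts without flow confirmation.

Repeat the exposure, ending with a two-hour EdU pulse. Gate out eosinophils and monocytes, take CD64+MerTK+ cells as macrophages, and identify CD11c+MHCII+ dendritic cells in what remains. Compare counts and labelling for each. Only a rise in labelling within macrophages supports your interpretation. Meanwhile, call your population "F4/80+ myeloid cells".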